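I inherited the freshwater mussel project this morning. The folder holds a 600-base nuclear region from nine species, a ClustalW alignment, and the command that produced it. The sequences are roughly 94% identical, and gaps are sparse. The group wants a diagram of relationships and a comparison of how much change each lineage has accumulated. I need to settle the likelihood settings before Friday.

My instinct is to model the indels, since they carry history. But that benefit depends on correct columns, and mine are ClustalW's guesses. It tends to pack unrelated bases together, and a per-column indel model then has to make up ancestry for them. Can I take comfort from 94%? No, because that packing can leave both identity and gap content almost unchanged.

So I really have two jobs. For relationships, I'll code gaps as missing and expect to be only marginally better off. For relative change along branches, I'll use the indel model, whose advantage there can outlast the alignment errors. I must look at gap lengths first, though. If many run to three bases or more, it will count each as several events and could spoil the lengths too.

The support for that marginal edge is thin, so I'll test it. I'll simulate mussel-like families on known trees, delete the dashes, rerun the saved command, and try both treatments. The realigned results get the deciding vote, because the simulator's perfect columns would oversell indel modeling.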